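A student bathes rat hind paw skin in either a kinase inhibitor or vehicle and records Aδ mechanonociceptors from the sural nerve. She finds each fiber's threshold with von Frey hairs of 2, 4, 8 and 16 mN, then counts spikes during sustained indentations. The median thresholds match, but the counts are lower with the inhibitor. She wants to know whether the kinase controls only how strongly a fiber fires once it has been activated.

Start with a simple fiber whose firing above threshold is R = g × (F − T), where F is force, T is threshold and g is gain. Firing falls if g decreases or T increases, so attributing the loss to gain requires a good measurement of T.

A hair series returns the smallest available force that reaches T. With this set, every threshold above 4 and up to 8 mN is recorded as 8. A fiber could move from 5 to 7.5 mN without changing its score. Medians inherit this rounding, and hand application adds noise, so the match does not establish that threshold was spared.

Removing the rounding requires a stimulus that passes through every force. If force rises from zero at rate r, it reaches T at time T/r. The spike arrives after a further conduction delay d, giving latency t = T/r + d. Hence T ≈ r × (t − d), and the procedure follows.

1. Center a feedback-controlled probe on the most sensitive point of the receptive field.
2. Ramp from 0 to 100 mN in 10 seconds. Adjust the range in pilots, slowing the ramp if fibers fire almost immediately, then fix rate and tip for both groups.
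3. Read the measured force at the first evoked spike. Record nonresponders as above the maximum, and keep hair values separate.
4. Measure firing with separate 10-second steps from 2 to 150 mN.
5. Calculate the threshold ratio and its confidence interval. Claim preservation only if the interval excludes a meaningful change.
6. Plot firing against F − T. Convergence points to threshold, and unequal slopes point to gain. A raised threshold should also leave fewer fibers answering the weakest steps.

The rounding is a matter of arithmetic, but experimental evidence that ramps detect more shifts is indirect. She can check by applying both methods to the same fibers.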